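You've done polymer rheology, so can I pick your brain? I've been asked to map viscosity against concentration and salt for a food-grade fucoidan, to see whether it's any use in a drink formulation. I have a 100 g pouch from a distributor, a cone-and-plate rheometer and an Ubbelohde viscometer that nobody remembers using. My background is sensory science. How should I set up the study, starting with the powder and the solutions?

First confirm that it is fucoidan, since powders can contain carriers, salt or alginate that dominate viscosity, or even be mostly mannitol or glucose, which barely thicken. Get the lot's certificate of analysis, outsource sugar and sulfur analysis unless it gives measured fucose and sulfate, and replace powder lacking either. Measure moisture on a spare gram and calculate concentrations on dry weight.

Sprinkle powder into stirred deionised water to make 2% stock, hydrate overnight refrigerated, and centrifuge out any grit. Prepare 0.1, 0.25, 0.5 and 1% solutions in 0, 10 and 100 mM NaCl, using three independent stocks.

Expect thin solutions that salt thins further, so low viscosity alone won't expose a wrong powder. Run the rheometer at 25 °C from 10 to 300 s⁻¹, discarding low-torque readings. For watery samples, use the Ubbelohde, cleaned and timed against water, aiming for flow times above 100 seconds.

Finally, test your intended dose in the actual drink before and after pasteurisation, because hot acid degrades fucoidan and calcium thickens contaminating alginate.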